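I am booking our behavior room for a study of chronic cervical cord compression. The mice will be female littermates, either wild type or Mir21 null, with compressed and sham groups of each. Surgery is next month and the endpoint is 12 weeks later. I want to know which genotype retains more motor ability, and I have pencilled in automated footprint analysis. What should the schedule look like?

Footprints alone would make the better performers look worse. Female Mir21 nulls with 12 weeks of cervical compression have shorter hindlimb strides than wild types, yet beat them at swimming and on the rotarod, with a performance edge above 50%.

Book both tests for the endpoint. Measure speed in 25–30°C water during continuous swims without wall contact. Train on the rod at low speed for 30 minutes daily for five days, then average three runs accelerating from 3.5 to 35 rpm, capped at 500 seconds. Shams hit that ceiling, so compare them by swimming. Leaving the rod until last sacrifices earlier scores, as a precaution in case training acts as rehabilitation.

The nulls also have heightened sensory responses, although their role in the short stride is uncertain. Before surgery and at the endpoint, acclimatize mice for an hour and count withdrawals to ten 0.4 g filament touches per paw. Omit animals with more than two presurgical withdrawals from that analysis.

Keep your footprint booking, compare all four groups at matched walking speed, and publish conflicting outcomes side by side.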